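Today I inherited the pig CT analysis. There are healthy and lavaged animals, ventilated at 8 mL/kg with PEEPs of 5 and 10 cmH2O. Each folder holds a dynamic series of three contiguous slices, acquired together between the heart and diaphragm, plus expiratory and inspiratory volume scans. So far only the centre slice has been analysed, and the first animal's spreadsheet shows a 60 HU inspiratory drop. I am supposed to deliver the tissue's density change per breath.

Before copying that number, I need to ask whether both frames show the same tissue. They can't quite, because lung moves tailwards on inspiration while the scanner stays put. My instinct says the newcomer is better aerated, since collapse is basal. But that is a whole-lung picture, and I only care about the next few millimetres. There, pig lung generally grows denser towards the hila, at about 3 HU/mm. So denser lung arrives, and the spreadsheet probably understates the drop.

Not every lab sees this, so I want my own gradient first. Luckily the three slices were taken together during ventilation, without the extra recruitment of a breath hold. I'll cut out large vessels and bronchi identically in all of them, then regress inspiratory mean density on position. That gives me g, which I'll count as positive if density climbs headwards.

Then I need the distance travelled. I'll warp each expiratory volume onto its inspiratory partner by deformable registration, look over the alignment, and average the slice's caudal displacement to get d. Each PEEP needs its own value. I'll also split the slice into thirds from ventral to dorsal. I expect the greatest movement in the middle after lavage, and in the middle and dependent thirds in healthy animals.

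Working in inspiration minus expiration, my estimate is the observed change minus g × d. Supposing I get 2.5 HU/mm and 4 mm, the first animal goes from −60 to −70 HU.

This arithmetic hasn't been directly validated, so I'll test whether it reproduces the gap between tracked-tissue and fixed-plane changes in the volumes. Wherever registration fails, I'll give the raw fall and label it as fixed-plane and probably conservative. I won't read physiology into small inspiratory rises in density or blood fraction, and I won't present any of this as a whole-lung result.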